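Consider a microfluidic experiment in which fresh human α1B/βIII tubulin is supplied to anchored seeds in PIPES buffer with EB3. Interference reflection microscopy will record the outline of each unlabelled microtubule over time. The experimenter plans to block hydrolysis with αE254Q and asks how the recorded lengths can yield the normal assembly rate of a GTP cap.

Each added dimer lengthens one of n protofilaments by a distance d. A net addition rate J therefore produces the length record L(t) = L(0) + Jdt/n, and its slope v gives J = nv/d.

The optics do not enter this expression, but the protein sets J. For pure αE254Q, J is about 1.5 times the wild-type value, so flawless tracking would still give the wrong answer. That mutant also nucleates too readily and grows more curved with EB3.

The protein supply must therefore change while hydrolysis stays blocked. The αE254N mutant grows slowly, and the two mutants incorporate approximately as supplied, so the lattice fraction of Q is f ≈ [Q]/([Q] + [N]). We need the f at which v equals the wild-type speed. Speed need not vary linearly with f, so this value is empirical. It is 0.20, where nucleation and straightness are also essentially normal and most microtubules have 13 protofilaments.

At 10 µM total, [Q] = 0.20 × 10 = 2 µM and [N] = 8 µM. Perfuse that mixture with 1 mM GTP, fit the plus-end slopes and calculate J using n = 13 and d ≈ 8 nm.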